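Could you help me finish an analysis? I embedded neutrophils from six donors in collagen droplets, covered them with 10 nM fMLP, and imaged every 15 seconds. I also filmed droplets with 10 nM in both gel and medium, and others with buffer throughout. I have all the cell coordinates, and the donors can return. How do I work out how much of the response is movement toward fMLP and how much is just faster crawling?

Use the buffer droplets as your reference for direction, and use those with fMLP on both sides to measure faster crawling.

It is tempting to subtract the latter's outward movement, but matching what you pipette does not guarantee matching free concentrations. Collagen may hold some fMLP, leaving a shallow outward gradient. You would then subtract real chemotaxis. If that drift were 0.5 µm/min, a 1 µm/min response would be halved.

1. Within one common time window, calculate v, the mean change in distance from the droplet center per minute, and s, the mean path length per minute.
2. Check that buffer v is near zero. Report chemotaxis as v(medium only) − v(buffer), with a confidence interval across donors.
3. Report chemokinesis as s(both sides) − s(buffer).
4. When the donors return, repeat the set and add droplets with fMLP only in the gel. Their v should be negative, though its size may differ.
5. Show v(both sides) on its own. The drift has been seen in only one system, and adsorption is untested, so your own measurement matters.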